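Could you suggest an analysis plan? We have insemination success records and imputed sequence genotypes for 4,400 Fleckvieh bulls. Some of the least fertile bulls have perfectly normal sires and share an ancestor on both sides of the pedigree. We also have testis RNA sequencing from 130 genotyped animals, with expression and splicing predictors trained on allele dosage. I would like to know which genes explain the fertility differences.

Those pedigrees suggest recessive loci, which additive coding weakens. Alongside your 0/1/2 mixed-model GWAS, run 1/0/0 and 0/0/1 codings, ordered by alternate allele count. Keep each variant's smaller recessive P value, reversing the effect sign for 1/0/0. Where recessive peaks are stronger, give those statistics, unthresholded, to both S-PrediXcan and coloc.abf. Your dosage predictors remain usable, because a haplotype can shift splicing with each copy while harming only homozygotes. This approximation is lightly tested, and picking between codings inflates significance, so check inflation away from peaks and require PP.H4 above 0.8.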